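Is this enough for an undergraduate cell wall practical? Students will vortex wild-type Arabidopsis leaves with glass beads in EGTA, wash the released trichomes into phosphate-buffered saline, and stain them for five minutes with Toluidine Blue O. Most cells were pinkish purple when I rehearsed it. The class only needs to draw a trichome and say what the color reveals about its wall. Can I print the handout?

Yes, five minutes is appropriate for that preparation. The case in which a short stain misleads is isolation by gentle stirring. Trichomes collected that way can look empty of pectin until they have spent around an hour in the dye. Your students are vortexing with beads, which gives fast-staining cells, most likely because the battering opens routes into the wall. There is no reason to make the class wait longer.

Have each pair take 20 µL of washed trichomes with a trimmed pipette tip and add an equal volume of 0.02% (w/v) Toluidine Blue O in water. After five minutes, they can rinse away any distracting background, make a wet mount and view it with ordinary bright-field optics. Ask them to look at several cells before choosing one to draw, since a few may be faint.

The answer you want on their worksheets is that pinkish purple indicates acidic polysaccharides such as pectin. Remind them that this is a qualitative observation and does not measure the amount present.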